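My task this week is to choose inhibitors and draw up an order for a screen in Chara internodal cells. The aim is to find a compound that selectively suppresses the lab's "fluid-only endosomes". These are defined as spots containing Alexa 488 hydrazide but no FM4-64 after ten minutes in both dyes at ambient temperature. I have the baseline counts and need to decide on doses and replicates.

Before ordering, I must check that this class of endosome exists. Unequal passage through the wall could leave early vesicles with one dye, and I would then be screening for changes in staining. I will incubate cells with both dyes on ice for 45 minutes, so that both arrive while uptake is paused, then rinse cold and rewarm. Warm-pulsed controls will get an equally long chase. The wall mechanism is uncertain, but if the fluid-only class largely disappears, it is probably a labelling or detection effect and the screen needs a different readout.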